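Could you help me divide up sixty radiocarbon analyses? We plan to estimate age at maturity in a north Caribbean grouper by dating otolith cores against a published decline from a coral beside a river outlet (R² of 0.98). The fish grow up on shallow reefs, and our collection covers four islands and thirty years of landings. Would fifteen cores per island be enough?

Before dividing them, notice that every age will rest on one scale taken from another organism. Whatever is peculiar to that source enters all your estimates, and replication cannot average it out. Microbiologists meet this when they borrow DNA copying speeds from other species: a slow grower probably copies more slowly than assumed, so partly copied chromosomes get mistaken for gene duplication.

Your import is the coral's Δ14C level. The river might suggest a low reading, but such a colony can sit above local fish, whatever its R². An extra 5‰ puts births about two years late, and your groupers would seem to mature that much younger.

I would therefore spend 25 to 30 analyses measuring the offset. Choose adults with known capture dates across your islands and decades, mill the outer 0.2 mm beside the sulcus, and date each sample to the middle of its formation. Compare that regression's height and slope with the coral's. Then use the remaining analyses for seven or eight cores per island, checked against your own line to validate zone counts. A single core dates a fish only to about three years either way, so estimate age at maturity from counts on many more fish.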